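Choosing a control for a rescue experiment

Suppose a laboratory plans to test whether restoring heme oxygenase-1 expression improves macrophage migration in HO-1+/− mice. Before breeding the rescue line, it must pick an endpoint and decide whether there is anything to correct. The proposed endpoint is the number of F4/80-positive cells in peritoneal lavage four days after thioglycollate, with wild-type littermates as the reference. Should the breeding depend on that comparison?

Base the decision on an LPS challenge together with a transwell assay. Unchallenged day-4 numbers are already normal in HO-1+/− mice despite reduced macrophage motility, so a successful rescue and a failed one could look identical.

Four days after 1 mL of intraperitoneal 4% thioglycollate, animals of each genotype receive either 1.25 µg LPS in 250 µL or PBS by the same route. F4/80-positive cells are counted in lavage taken four hours later. Wild-type numbers drop substantially, whereas heterozygous numbers show no clear drop. The statistical test must compare the two drops with each other. Their difference probably reflects delayed emigration, although altered LPS-induced adhesion or death remains possible.

The transwell is run irrespective of the counts, on cells unexposed to LPS. Seed 100,000 macrophages over 5 µm pores in serum-free medium containing 0.5% BSA, with or without 10 ng/mL MCP-1 beneath, and score the lower face after 18 hours. Breed the rescue line once the deficit is confirmed in the colony, and require restored transwell migration before declaring success.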